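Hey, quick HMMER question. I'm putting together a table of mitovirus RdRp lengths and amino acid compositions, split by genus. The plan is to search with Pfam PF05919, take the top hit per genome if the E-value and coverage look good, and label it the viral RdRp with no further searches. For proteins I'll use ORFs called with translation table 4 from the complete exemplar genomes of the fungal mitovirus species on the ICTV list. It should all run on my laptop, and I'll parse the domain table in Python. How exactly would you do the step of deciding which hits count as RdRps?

A single Pfam search works when the targets resemble the family behind the profile and the proteins are called intact. PF05919 is the mitovirus RdRp family, and these are recognised fungal mitoviruses, so the match is appropriate. Divergence would worry me in a search for new lineages. Here it may lower scores or shorten alignments in some genera, but is unlikely to hide the protein.

Translation is the next possible problem, since mitoviruses commonly use UGA for tryptophan, and table 4 already handles that. Complete exemplars largely remove the fragment problem. Could the top hit be the wrong protein? These small genomes typically encode one long ORF, the RdRp, so there is little to compete with it. I see no need for further searches.

I would put the genome accession in each ORF identifier and run hmmsearch with the domain table output. In Python, I would skip comment lines, split on whitespace, keep proteins with a full sequence E-value of at most 1e-5, and take the highest full sequence bit score per genome. For coverage, I would merge the HMM coordinate intervals from that protein's domain rows with independent E-values below about 0.01, then divide by the model length. Merging matters because one polymerase can align in several pieces. About half the model is a reasonable cutoff, though that is a judgement call, and any genome that misses it can be listed for a quick look.

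Lengths and compositions should come from the whole winning ORF, since the aligned region covers only part of the protein, and genus can be joined from the ICTV list. I am confident this will identify the RdRp in essentially every exemplar, so I would go ahead as planned.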